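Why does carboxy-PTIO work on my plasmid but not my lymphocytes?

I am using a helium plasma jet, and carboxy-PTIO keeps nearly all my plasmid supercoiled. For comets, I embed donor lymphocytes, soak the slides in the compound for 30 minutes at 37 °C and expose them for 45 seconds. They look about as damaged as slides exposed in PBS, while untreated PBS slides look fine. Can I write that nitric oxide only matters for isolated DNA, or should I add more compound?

Writing that would dismiss nitric oxide using tails your scavenger may have caused, and adding more could worsen them. Under those conditions, carboxy-PTIO itself can give about 60% visually scored damage, which plasma leaves unchanged. The mechanism is unknown and the evidence slim, with other cells and assays suggesting no harm, so test it yourself.

Repeat the identical soak with the jet off, including solvent, PBS and a positive control. If carboxy-PTIO exceeds PBS beyond replicate noise, try a weaker or shorter soak and make sure plasmid remains protected. Failing that, switch scavengers.

Once the baseline is clean, run scavenger and vehicle at zero and several nonsaturating exposures, independently at least three times. Look at the raw curves, then compute 1 − (S − S₀)/(V − V₀), where S and V are exposed scavenger and vehicle scores and the subscript marks unexposed slides. Never apply this to a high, flat curve, which would appear fully protected. Consider poor uptake only if both curves coincide from zero, and verify any attribution independently.

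Until then, report nitric oxide's cellular role as undetermined, with reagent damage a possible confounder.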